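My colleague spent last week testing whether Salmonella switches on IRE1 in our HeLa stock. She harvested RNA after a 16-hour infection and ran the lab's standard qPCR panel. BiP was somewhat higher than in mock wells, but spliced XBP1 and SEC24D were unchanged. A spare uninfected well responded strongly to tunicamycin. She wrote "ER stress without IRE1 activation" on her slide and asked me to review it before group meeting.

The tunicamycin went into an uninfected well, so nothing shows that her infected cells could splice at all. Salmonella infection can reduce RTCB, which joins the XBP1 fragments that IRE1 generates. IRE1 can nevertheless be phosphorylated and drive JNK. SEC24D adds no independent evidence because it follows spliced XBP1, and BiP responds late and is not specific to IRE1.

I advised changing the slide to "IRE1 status undetermined" and repeating the experiment with protein samples at 1, 4, 8 and 20 hours, lysed with phosphatase inhibitors. Her priority is the ratio of Ser724-phosphorylated to total IRE1, divided by the same ratio in mock cells from that hour. A rise exceeding replicate scatter would mean active IRE1, whatever the separately reported splicing shows.

She should also blot RTCB and phospho/total JNK. Independent IRE1 siRNAs would verify her band and test the link to JNK, which has other activators. KIRA6 alone would not suffice, since it also suppresses the RNase and has off-target effects.

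Other groups' findings vary, so I suggested giving infected wells tunicamycin to see whether our stock actually loses splicing capacity.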